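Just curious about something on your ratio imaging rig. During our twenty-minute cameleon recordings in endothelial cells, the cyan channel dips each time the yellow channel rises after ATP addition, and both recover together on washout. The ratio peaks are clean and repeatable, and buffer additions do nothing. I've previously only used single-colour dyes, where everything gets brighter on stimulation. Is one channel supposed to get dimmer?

Yes, the cyan channel is supposed to get dimmer, and your recordings are behaving just as they should.

Cameleon is a FRET sensor. When calcium binds, the protein changes shape so that the excited cyan donor passes more of its energy to the yellow acceptor. Less energy leaves as cyan light and more leaves as yellow, and both return as calcium falls. Single-colour dyes such as Fluo-4 simply fluoresce more when bound to calcium.

Those opposite changes are good evidence of a real response, since movement or focus drift usually pushes both channels the same way. Carry on plotting yellow over cyan, subtracting the background from each channel before dividing.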